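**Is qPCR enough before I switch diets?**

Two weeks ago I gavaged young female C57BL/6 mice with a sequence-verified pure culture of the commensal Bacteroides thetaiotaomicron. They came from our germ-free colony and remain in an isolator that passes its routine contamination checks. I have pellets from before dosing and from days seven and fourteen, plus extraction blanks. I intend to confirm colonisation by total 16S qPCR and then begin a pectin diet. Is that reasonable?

Yes, that is a suitable check for these animals.

Total copies mislead when recipients have a native community that antibiotics have merely suppressed. The survivors can restore the load within days, whether or not anything new has settled. In that setting you need composition data and a pilot for each direction, since gavage between colonies can succeed one way only. Speed matters there too. Jackson mice become donor-like after about a day living with Taconic donors, against about a week after gavage, although sharing a cage is no guaranteed cure for a failed direction.

Your mice began germ-free and received one verified organism. They have no residents to rebound and no mixed community to assemble, so a large rise in 16S copies reflects your strain.

Run the samples with a standard curve, normalise to pellet mass, and compare them with the blanks and pre-dose pellets. Sterilised feed can contribute a little background DNA. If both later samples sit far above that background at similar levels, begin the pectin and continue your usual contamination checks.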